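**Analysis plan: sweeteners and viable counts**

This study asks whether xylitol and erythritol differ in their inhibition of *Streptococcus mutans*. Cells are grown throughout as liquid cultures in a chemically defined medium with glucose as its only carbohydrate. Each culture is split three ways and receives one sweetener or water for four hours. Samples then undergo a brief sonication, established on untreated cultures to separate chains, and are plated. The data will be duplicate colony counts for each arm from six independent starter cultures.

**Sample preparation.** All arms will receive the existing sonication step. Recalibration on treated samples is needed when stressors such as xylitol act on an established, sucrose-grown biofilm. There, an induced lectin appears to attach cells to matrix glucans, and a routine adequate for controls can leave aggregates that depress counts. The present cultures are planktonic and receive neither sucrose, from which those glucans are made, nor added dextran. With no glucan matrix to bind, that mechanism cannot operate, and no additional dispersal pilot is planned.

**Outcome.** Duplicate plates will be averaged, corrected for dilution and plated volume, and expressed as log10 CFU per ml. The starter culture is the unit of replication.

**Comparison.** A linear model will include treatment, with starter culture as a blocking factor. The primary contrast is xylitol against erythritol, and each sweetener will also be compared with water. All three contrasts will carry Tukey-adjusted 95% confidence intervals.

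**Interpretation.** A lower count will be reported as fewer culturable bacteria after four hours of exposure.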